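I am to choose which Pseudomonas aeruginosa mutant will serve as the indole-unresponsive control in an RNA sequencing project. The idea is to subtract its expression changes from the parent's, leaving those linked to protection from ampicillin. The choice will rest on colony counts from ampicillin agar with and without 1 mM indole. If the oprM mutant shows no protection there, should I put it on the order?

I can't call it unresponsive from that. P. aeruginosa lacking oprM is protected on ampicillin agar at one indole level despite failing at another, so my subtraction could discard relevant responses.

I'll first plate parent and mutant at similarly inhibitory ampicillin doses across 0, 0.25, 1 and 2 mM indole, with antibiotic-free counterparts. For each level I'll compute the surviving fraction against its counterpart. If only the parent improves, I'll include 0.05, 0.1 and 0.5 mM. If any level repeatedly lifts mutant survival above its indole-free value, I'll drop it as the unresponsive control.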